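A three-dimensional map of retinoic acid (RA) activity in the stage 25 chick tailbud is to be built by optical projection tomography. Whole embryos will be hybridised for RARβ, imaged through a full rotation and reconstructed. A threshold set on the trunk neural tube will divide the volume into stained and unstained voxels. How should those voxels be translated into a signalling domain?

Build the tailbud volume from embryos stained for Crabp2. The reason follows from how a voxel gets its value.

The scanner records precipitate, precipitate reflects detected transcript, and transcript reflects how strongly that gene is expressed in that tissue. A dim voxel can therefore mean either that signalling is absent or that the chosen gene shows it poorly.

Setting a threshold on the trunk assumes that RARβ reports equally well in both places. Trunk staining cannot justify this, since it verifies only that the probe works. In the late chick tailbud, RARβ is faint while signalling is active, so the threshold would discard responding tissue.

A useful reporter must be visible locally and must fall when the pathway is inhibited. Crabp2 meets both conditions here: its pattern is clear, and blocking RA receptors or synthesis diminishes it in most specimens.

Hybridise stage-matched embryos for Crabp2, scan them and outline the stained territory, expecting it to include the mesoderm progenitors. Since reconstruction cannot turn stain into RA concentration, present that outline as a qualitative map of activity.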